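The surface protein CD69 builds up on stimulated T cells until it nears a plateau. Cells with a sensitive receptor are well ahead at four hours, but overnight those with a weaker receptor can draw level, and the two appear equivalent. More generally, groups that finish in the same place may have differed greatly along the way.

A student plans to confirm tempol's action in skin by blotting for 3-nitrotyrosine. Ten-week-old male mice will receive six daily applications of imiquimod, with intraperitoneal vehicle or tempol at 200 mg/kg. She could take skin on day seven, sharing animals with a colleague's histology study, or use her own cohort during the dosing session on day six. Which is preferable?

Sharing saves animals, but gives the groups a night in which to converge. Tempol and vehicle stand in for the two receptors, and nitration for CD69. Here, however, the gap closes because the treated group rebounds, possibly as inflammation nitrates new protein after the drug clears. Day-seven lanes would wrongly suggest that tempol had done nothing.

The T cell timing cannot be borrowed. In this skin model, the signal is reduced within 30 minutes of injection and returns to diseased levels by 24 hours, even when pathology improves. The course between those times is unknown.

She should choose the day-six cohort, stagger the tempol and vehicle injections, and match the time since cream application. Each mouse should be euthanised 30 minutes after its dose, and its skin snap-frozen immediately.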